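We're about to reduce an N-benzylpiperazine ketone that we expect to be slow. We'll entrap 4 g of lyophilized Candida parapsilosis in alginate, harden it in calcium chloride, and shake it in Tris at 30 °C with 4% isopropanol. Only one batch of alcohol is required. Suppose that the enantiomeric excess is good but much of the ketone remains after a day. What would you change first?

I would examine the hardening step, because it introduces something chosen purely for construction that then remains around the cells. Such ingredients need not be spectators. They may affect an enzyme directly or govern how readily molecules reach it, and a difficult substrate leaves little spare capacity to absorb the difference.

For you, that ingredient is calcium. Blaming the leftover ketone wholly on its bulk could mean accepting a needlessly low yield, or giving up a nicely selective organism.

With this yeast, freshly made zinc beads can convert sluggish ketones much more fully. You might expect a long zinc soak to ruin the cells, or an amine substrate to interfere by binding the metal, but the advantage can survive both. The reductase contains zinc and can regenerate its own NADH from isopropanol, so the ion may help while viability matters little. That explanation is untested. The known penalty is faster loss of activity over repeated cycles, which a single batch escapes.

So change the bath first. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool it, and stir in your cells in 20 mL water for an hour. Drip into chilled 2% w/v zinc chloride, reserving some slurry for a calcium control. Cure for 12 hours and wash three times in 50 mM Tris, pH 7.5. Compare conversion over 24 hours, and make sure that the enantiomeric excess holds.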